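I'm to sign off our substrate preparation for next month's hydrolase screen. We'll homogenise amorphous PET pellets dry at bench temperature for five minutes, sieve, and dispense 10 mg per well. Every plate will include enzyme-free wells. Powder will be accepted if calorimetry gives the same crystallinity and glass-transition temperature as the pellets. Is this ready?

Background absorbance from the powder would be the standard objection, but the enzyme-free wells account for it.

What bothers me is that neither test after this violent step measures how much of the solid remains mobile. Disordered chains can stiffen and drop out of a transition while the others go on softening at the usual temperature.

Our homogeniser could thus convert mobile amorphous PET to the less degradable rigid amorphous form, probably through frictional heat, and still pass both tests. We might discard useful enzymes as weak.

I won't sign yet. We'll pre-freeze in liquid nitrogen and keep the material cold, and I'll add the height of the glass-transition heat-capacity step to the specification. From triplicate first heatings, I'll divide that height by 0.405 J/(g·K) to get the mobile fraction, then subtract this and crystallinity from one for the rigid fraction. Both must match unground pellets within measurement uncertainty, whatever the crystallinity says.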